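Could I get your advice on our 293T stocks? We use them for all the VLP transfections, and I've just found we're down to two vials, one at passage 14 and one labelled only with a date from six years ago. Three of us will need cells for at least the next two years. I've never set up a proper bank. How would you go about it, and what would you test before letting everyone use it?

I'd bank from the passage 14 vial and keep the undated-passage one frozen as a backup. If its history is doubtful too, buy authenticated cells.

Thaw in quarantine without antibiotics and freeze ten master vials within three passages, putting a few away at the first split as insurance. Expand one into about fifty working vials. Freeze 2 to 3 million cells per vial in 90% serum and 10% DMSO, cooling at 1°C per minute, then store in vapour-phase nitrogen, split between two tanks.

Before release, thaw a vial from each bank and check viability (above 80%), sterility, mycoplasma by PCR, and transfection efficiency and VLP yield against recent results. Send the master for STR profiling. Keep a shared log, and have everyone thaw afresh every two months.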